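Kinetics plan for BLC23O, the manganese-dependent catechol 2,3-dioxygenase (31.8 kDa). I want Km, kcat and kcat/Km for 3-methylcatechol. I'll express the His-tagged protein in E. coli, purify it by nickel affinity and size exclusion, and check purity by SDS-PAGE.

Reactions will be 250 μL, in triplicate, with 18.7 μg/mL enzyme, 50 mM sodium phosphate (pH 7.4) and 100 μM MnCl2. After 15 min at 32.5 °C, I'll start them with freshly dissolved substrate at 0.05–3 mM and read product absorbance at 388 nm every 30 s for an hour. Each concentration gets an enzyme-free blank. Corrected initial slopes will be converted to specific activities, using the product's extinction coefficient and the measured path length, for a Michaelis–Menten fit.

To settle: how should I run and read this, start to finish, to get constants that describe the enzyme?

A meaningful kcat requires knowing how much of the enzyme carries manganese. Protein expressed in E. coli and purified on nickel may be partly metal-free or wrongly metallated, so activity may depend heavily on loading during the preincubation. Here phosphate is in 500-fold excess over manganese. At pH 7.4 it would complex most of the metal, roughly 90%, and may precipitate some. A tightly loaded enzyme could tolerate that, but one relying on added manganese is likely to be underloaded. It could still give a convincing hyperbola, with low kcat and kcat/Km, and enzyme-free blanks would not reveal the loss.

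Substrate autoxidation, which manganese can promote, is a smaller concern. Fresh substrate, matched blanks and early slopes should handle it, although oxidation and enzyme inactivation could distort a slope fitted over the whole hour.

The buffer should therefore be changed before measuring constants. Use 50 mM HEPES or MOPS, adjusted to pH 7.4 at 32.5 °C, and remove any phosphate during size exclusion. At high substrate, vary fresh MnCl2 from zero to about 1 mM, and vary the preincubation time, choosing conditions on the activity plateau. Confirm that halving the enzyme halves the rate. Then run the substrate series with matched blanks, fitting only the early linear portion below about 10% conversion, and diluting the enzyme if this leaves too few readings. Convert slopes using the measured path length and an extinction coefficient appropriate to pH 7.4. Fit by nonlinear regression, checking that the range brackets Km and allowing for substrate inhibition if high-concentration rates fall. At 18.7 μg/mL the enzyme is 0.588 μM in subunits, so kcat is Vmax in μM/s divided by 0.588, or maximal specific activity in μmol/min/mg multiplied by 0.53. Divide by molar Km for kcat/Km, and report both per subunit unless manganese occupancy has been measured.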